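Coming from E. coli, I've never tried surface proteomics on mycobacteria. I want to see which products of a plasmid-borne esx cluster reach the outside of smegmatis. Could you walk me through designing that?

I'd compare a mild detergent wash of intact cells with matched culture filtrate and whole-cell lysate by label-free LC-MS/MS. Use three strains: the complete cluster, empty vector, and the cluster with its eccC ATPase deleted or inactivated. Mass spectrometry finds cytoplasmic proteins in every wash, so your evidence for export is enrichment outside that depends on EccC, despite similar expression. Smegmatis has its own ESX-1, ESX-3 and ESX-4, so consider an ESX-1 deletion host to reduce cross-talk.

Grow four biological replicates, about 50 mL each, to an OD600 of 0.6 to 0.8, allowing roughly three to four hours per doubling. Use Sauton's medium, since the albumin in ADC swamps the spectra. Unlike E. coli, smegmatis clumps without Tween, but Tween strips its capsule, so preculture with 0.05% and wash it out for the final growth.

Pellet at 3,000 g for 10 minutes, pass the medium through a low-binding 0.2 µm filter, and concentrate it with 10% TCA. Rinse the cells gently in PBS, then rotate in 1 to 2 mL of 0.5% Genapol X-080 for 30 minutes at room temperature. Spin, filter the extract, and bead-beat the pellet. Pilot this by blotting for GroEL2 or RpoB, which should stay with the cells.

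Talk to your facility first, because Genapol interferes badly with LC-MS. A short SDS-PAGE run followed by in-gel digestion is a dependable cleanup. Search against both host and plasmid proteins, using unique peptides to separate homologues. Small Esx proteins yield few tryptic peptides, so check the predicted digests and add a second protease if needed.

If the detergent causes leakage, try labelling intact cells with sulfo-NHS-SS-biotin, though it can also reach periplasmic proteins. Either way, confirm your best hits by protease accessibility or antibody staining of intact cells, since extractable doesn't necessarily mean exposed.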